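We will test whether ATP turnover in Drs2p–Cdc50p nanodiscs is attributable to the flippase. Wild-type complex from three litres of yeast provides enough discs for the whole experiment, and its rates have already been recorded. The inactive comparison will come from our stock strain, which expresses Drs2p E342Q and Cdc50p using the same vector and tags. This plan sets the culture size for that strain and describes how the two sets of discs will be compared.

The natural first move is to grow the same three litres and process them exactly as for wild type. That is appropriate here. Matching the culture volume falls short when Drs2p is mutated at its phosphorylated aspartate, because D560N leaves both subunits poorly expressed. Our strain retains that aspartate. Its substitution blocks dephosphorylation and allows normal recovery of the complex, so neither a larger culture nor another construct is needed.

We will purify the mutant by the existing protocol, view both subunits on the routine gel and assemble discs at the same ratios of protein, scaffold and lipid. All discs will contain phosphatidylserine, and each protein will be tested with and without phosphatidylinositol-4-phosphate. A wild-type sample will be rerun on the same plate.

The reported activity will be the stimulated rate minus the unstimulated rate, divided by the amount of complex. We will attribute it to Drs2p if the mutant discs have a comparable background and show no stimulation. Hydrolysis common to both sets will be reported as background.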